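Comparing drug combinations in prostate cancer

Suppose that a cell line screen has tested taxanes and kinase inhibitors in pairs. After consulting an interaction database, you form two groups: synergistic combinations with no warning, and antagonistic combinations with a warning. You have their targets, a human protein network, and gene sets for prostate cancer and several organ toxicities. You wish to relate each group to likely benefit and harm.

Do not interpret a short path to toxicity genes as danger. Raw separation tends to place the synergistic, warning-free group nearer to toxicity and cancer genes alike. Instead, seed a random walk with each combination's pooled targets, restarting with probability 0.5. Sort the non-seed probabilities, retain genes above the elbow, and run preranked enrichment for each gene set. Disease enrichment is typically higher in the synergistic group, whereas general toxicity and liver injury enrichment are higher in the adverse group. Cardiotoxicity and neurotoxicity are exceptions that can remain reversed.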